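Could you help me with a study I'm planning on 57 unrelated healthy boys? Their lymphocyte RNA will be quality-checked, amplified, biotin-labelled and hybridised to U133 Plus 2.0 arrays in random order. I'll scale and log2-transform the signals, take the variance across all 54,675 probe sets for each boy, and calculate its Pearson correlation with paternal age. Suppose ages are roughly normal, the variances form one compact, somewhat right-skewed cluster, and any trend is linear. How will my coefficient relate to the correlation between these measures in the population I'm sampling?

I start from what Pearson's coefficient was built for: independent pairs of continuous measurements, linearly related, with no few points dominating. Its exact sampling theory also assumes bivariate normality. Unrelated boys give me independence, and you have specified linearity. It looks odd that one measurement is itself a variance across correlated probe sets, but it is still just one number per boy.

I wonder next about the skew. A long tail could let one or two boys steer the coefficient, but a compact, mildly skewed cluster paired with roughly normal ages offers little such leverage. It might make the usual confidence interval slightly inexact without appreciably shifting the estimate.

Array noise would weaken the correlation relative to perfectly measured biology. However, your target is the correlation between these measures, which already includes that noise, and random processing order keeps it from tracking paternal age.

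So I expect your coefficient to be an approximately unbiased estimate of the population correlation. The usual bias towards zero is only about 0.003 or less at this sample size. Sampling scatter matters much more, at roughly 0.13 for a weak correlation, so an observed 0.30 would carry a 95% interval of about 0.04 to 0.52.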